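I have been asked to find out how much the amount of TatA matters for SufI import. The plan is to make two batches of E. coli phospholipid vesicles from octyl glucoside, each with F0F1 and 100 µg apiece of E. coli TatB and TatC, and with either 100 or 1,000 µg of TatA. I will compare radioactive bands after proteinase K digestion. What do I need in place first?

I need purified MPIase before anything else. As drafted, both batches would lack this glycolipid and be essentially inactive, and I would spend over a milligram of TatA comparing two backgrounds. Extra TatA helps only slightly, whereas MPIase determines whether there is transport to measure.

I'll prepare one stock of liposomes with MPIase and diacylglycerol, sufficient to bring each to 5% of final phospholipid. Four parts of each batch get one part of that stock, followed by three freeze, thaw and sonication rounds and extrusion through a 0.4 µm filter. Some of each batch will get diacylglycerol-only liposomes as an inactive baseline.

Even the working samples will only reach roughly the low activity of inverted vesicles, so I want replicates and clean controls. That means twin-lysine SufI, protonophore, vesicles without TatABC and a digest in detergent. My quantification box must cover both precursor and mature positions, since import need not remove the signal peptide.

I'll schedule the reconstitution for after the MPIase arrives and compare the TatA amounts in supplemented vesicles.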